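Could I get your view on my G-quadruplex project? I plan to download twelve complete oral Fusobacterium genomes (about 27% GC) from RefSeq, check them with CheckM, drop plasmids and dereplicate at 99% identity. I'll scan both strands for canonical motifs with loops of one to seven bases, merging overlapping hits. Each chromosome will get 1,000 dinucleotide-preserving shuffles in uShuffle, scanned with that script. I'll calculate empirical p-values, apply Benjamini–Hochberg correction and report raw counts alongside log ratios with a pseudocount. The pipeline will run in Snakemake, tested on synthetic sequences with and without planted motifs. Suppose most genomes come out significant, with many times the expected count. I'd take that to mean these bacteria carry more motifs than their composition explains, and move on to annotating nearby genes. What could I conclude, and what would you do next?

It helps to estimate what the shuffles will produce. At 27% GC, guanine makes up about 13.5% of a strand, so four closely spaced runs of three guanines are very rare. As a rough estimate, we expect somewhere between a tenth of a motif and one motif per shuffled chromosome. A handful of real hits could therefore be both significant and many times the expectation.

The mechanics look sound. Planted motifs test the scanner, merging prevents overlapping hits from inflating counts, and a thousand shuffles give enough resolution for twelve tests. The pseudocount will influence the ratios, but the raw counts make that visible.

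Now let's ask where a handful of hits might come from. Shuffling a whole chromosome spreads its guanines evenly, whereas real chromosomes have richer patches. Ribosomal RNA genes stay at roughly 50% GC even in these AT-rich organisms, because their products must fold, and they occur in several nearly identical copies. Motif probability rises very steeply with guanine content. A single motif in an operon repeated five times could supply our entire excess, without any selection for quadruplexes. Transfer RNAs, imported islands and strand bias in guanine could contribute too.

Would agreement across genomes reassure us? It would add little, because they all inherit much the same ribosomal sequences, and dereplication leaves repeats within each genome untouched. Annotating neighbors might then simply describe what lies beside ribosomal operons.

We could conclude that motifs exceed what chromosome-wide dinucleotide frequencies predict, but I am fairly sure the broader claim risks mistaking local composition for enrichment. Before annotating nearby genes, we should take two steps. First, we map the hits and recount with structural RNA genes masked and repeated copies counted once. Second, we shuffle that same remaining sequence within short windows, preserving local composition and strand bias. If the excess survives, its gene context is worth pursuing, although folding and function would remain untested.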